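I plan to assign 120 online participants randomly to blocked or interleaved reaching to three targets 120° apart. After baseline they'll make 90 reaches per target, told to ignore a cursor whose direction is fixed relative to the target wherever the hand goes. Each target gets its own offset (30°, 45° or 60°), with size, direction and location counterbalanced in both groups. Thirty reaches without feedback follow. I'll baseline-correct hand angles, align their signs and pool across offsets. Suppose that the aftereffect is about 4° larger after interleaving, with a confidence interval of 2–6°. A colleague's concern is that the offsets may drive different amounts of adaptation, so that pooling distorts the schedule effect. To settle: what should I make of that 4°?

We are measuring how far the hand deviates from baseline at each target when feedback stops. Could offset size create a group difference in that? Implicit adaptation to a clamped cursor is largely saturated across 30–60°, so the offsets should act similarly. More decisively, both groups receive the same counterbalanced mixture. Even if one offset produced much more adaptation, it would raise both means. With no schedule effect, pooling would give about zero, and an interaction would simply make our estimate an average over these offsets.

What else feeds that hand angle? Recency does. Two blocked targets have waited 90 and 180 reaches before testing, whereas all interleaved targets were just practiced. Adaptation fades, and targets 120° apart barely refresh one another. With identical learning, an extra loss averaging 6° at those two targets would give the whole 4°, which is plausible.

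So we can take the 4°, with its 2–6° interval, as a real effect of schedule on the immediate aftereffect, undistorted by pooling. Before attributing it to stronger learning or more durable memory, we should split the blocked targets by training order. A gap confined to the earlier targets would point to forgetting.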